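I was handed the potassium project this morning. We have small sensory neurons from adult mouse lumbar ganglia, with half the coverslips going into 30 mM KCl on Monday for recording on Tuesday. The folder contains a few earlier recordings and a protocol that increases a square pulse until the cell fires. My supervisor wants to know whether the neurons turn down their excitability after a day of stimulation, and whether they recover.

I should give every cell ramps as well as steps. My instinct is to avoid ramps because they inactivate sodium channels, but that is probably why they expose a deficit. A square pulse can squeeze one normal-looking response out of a weakened cell.

I will record within an hour of washout, note resting potential and input resistance, and hold at −60 mV. Ramps will last 1 s, with peaks climbing by 10 pA until firing is reliable or I hit 1 nA. Next I will find rheobase with 1 s steps in 10 pA increments, then count spikes at that current and at double, triple and quadruple it. The groups may separate only at the top.

I must not throw away cells that ignore ramps but spike to steps. They enter the ramp rheobase comparison censored at 1 nA, and they count as failures in Fisher's exact test. A responders-only comparison comes second.

A pilot will tell me whether most controls fire below my ceiling. For recovery, I need extra coverslips returned to normal medium for 24 hours, with age-matched controls.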